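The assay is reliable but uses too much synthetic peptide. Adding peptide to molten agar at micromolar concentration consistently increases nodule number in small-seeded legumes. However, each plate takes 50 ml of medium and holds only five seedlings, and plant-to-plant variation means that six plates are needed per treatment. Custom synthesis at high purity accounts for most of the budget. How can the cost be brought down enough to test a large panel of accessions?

I'd cut the treated volume and buy a lower purity grade in bulk, and pilot shoot dosing if your peptide acts there. At 1 µM, six plates use 300 nmol, or about 0.45 mg of a 1.5 kDa peptide, and much of that never reaches a root.

- Reduce the volume first. Try 2 ml slopes with one seedling each, which cuts use fivefold and makes every plant an independent replicate. Alternatively, grow five seedlings on a 10 ml strip of agar. Keep it separate from plain agar, which would draw peptide away, and guard against drying.
- If it is a CEP, dosing the shoot puts it near its receptor and can cut use over a thousandfold. Place 10 µl on the cotyledon petioles no later than inoculation, and top up daily for five days. Dilute it first, as SymCEP7 on Medicago shoots promotes nodulation at 10 nM but inhibits it at 1 µM. Other peptides and species may differ, so test tenfold steps from 1 pM to 1 µM.
- Order desalted or 70 to 80% pure material, since purification is a large part of the price. Keep any essential modifications, ask for mass confirmation and correct for actual peptide content. Test a sample against your pure stock, then use one lot for the whole panel.
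- Find the lowest reliable dose in agar. Compare 0.03, 0.1, 0.3 and 1 µM with your current concentration, and choose the lowest that gives nearly the full response. Add peptide once the agar has cooled to about 50 °C.
- Screen in two stages. Start with 10 to 12 plants per treatment per accession, then retest the strongest and weakest responders with full replication. This will miss some modest differences, so keep more replication if you need a precise value for every accession.

Before committing, run the cheaper format beside the original on two or three accessions, each with vehicle controls. Check that both baseline nodulation and the response hold up, because small, tightly sealed vessels accumulate ethylene, which suppresses nodulation. A fivefold volume reduction with a threefold lower dose would cut peptide use fifteenfold.

If small volumes grow poorly, keep the standard plates and pipette 50 to 100 µl of peptide solution onto each root every two days, starting two days before inoculation to allow for slow uptake. This uses very little but takes more labour and needs the same validation.

For the panel, match seedlings by radicle length, shade the roots and include a reference accession in every batch.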